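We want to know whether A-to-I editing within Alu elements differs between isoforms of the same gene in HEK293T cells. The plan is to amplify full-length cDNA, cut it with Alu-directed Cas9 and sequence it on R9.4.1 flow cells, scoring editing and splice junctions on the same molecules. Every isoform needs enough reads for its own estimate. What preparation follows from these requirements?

Start from the pore, which produces useful data only while a strand passes through it. When amplified human cDNA is merely dephosphorylated, cut at repeats and ligated, fewer than one pore in ten is reading, while over half are occupied by adapter. Recovering that capacity is therefore the first requirement.

Capping the cDNA's 3′ ends almost abolishes the adapter occupancy. The ends made by Cas9 must stay ligatable, so capping has to precede cutting. Treat 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× enzyme buffer for two hours at 37 °C. Heat-inactivate, purify, dephosphorylate and cut.

Yield then rises about fourfold with protease, probably because Cas9 otherwise covers the new ends. Use 1.5 µL of thermolabile protease for 10 minutes at 56 °C. The tailing and ligation enzymes come next and must survive, so inactivate it for 15 minutes at 70 °C.

Three extra hours thus buy roughly forty times the early output, and we will spend them on every editing library.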